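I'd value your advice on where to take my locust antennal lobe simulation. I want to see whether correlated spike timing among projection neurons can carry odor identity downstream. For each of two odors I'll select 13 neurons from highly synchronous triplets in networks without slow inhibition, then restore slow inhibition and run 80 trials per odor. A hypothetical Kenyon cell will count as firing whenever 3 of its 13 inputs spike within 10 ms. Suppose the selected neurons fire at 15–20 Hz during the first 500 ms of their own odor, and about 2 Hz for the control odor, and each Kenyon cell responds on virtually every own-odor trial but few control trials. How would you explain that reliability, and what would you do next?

Let's imagine we conclude that timing carries odor identity, and turn out to be wrong despite a clean control odor. What could that control have missed? It changes firing rate and synchrony together, so we need to know what rate alone would do.

We'll make the 13 inputs independent. At 15–20 Hz, each has roughly a 0.15–0.2 chance of spiking in 10 ms, so at least three coincide in about 30–50% of windows. With 50 nonoverlapping windows in 500 ms, we get a response on essentially every trial. At 2 Hz, the chance is about 0.002 per window, giving responses on roughly 10% of trials, or around a quarter with a sliding window. We have reproduced both high reliability and odor selectivity without any correlation. Own-odor rates would have to fall to roughly 5 Hz before chance responses stopped being nearly guaranteed.

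Could selecting synchronous triplets rescue the argument? Their synchrony may survive restoring slow inhibition, but our saturated detector would fire either way.

So the rate difference is enough to explain the reliability, and a contribution from timing remains untested. Next, we should shuffle each neuron's trials within an odor, preserving its rate profile, and separately jitter spikes over about one oscillation cycle, roughly 50 ms, since shuffling preserves stimulus-locked synchrony. I expect both to leave own-odor responses near 100%. We can then raise the threshold or narrow the window until those surrogates rarely trigger the cell, and ask whether intact trains discriminate odors better, ideally using rate-matched inputs.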